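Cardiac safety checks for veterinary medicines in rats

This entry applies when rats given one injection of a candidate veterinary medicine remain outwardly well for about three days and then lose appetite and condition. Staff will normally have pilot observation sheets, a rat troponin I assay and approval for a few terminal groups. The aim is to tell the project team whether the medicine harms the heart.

Collect blood at about 24 and 48 hours, before signs appear.

1. Keep both times, with matched vehicle controls, because laboratories disagree about whether troponin stays elevated beyond 36 hours.
2. Add 6–8 hours when feasible, since release can begin early.
3. Never exclude injury using sick animals' normal values, because damage can outlast leakage.
4. Do not rely on routine histology as a backstop, since it can overlook injury.
5. Confirm the window with a rat time course, because these hours come mainly from limited mouse work.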